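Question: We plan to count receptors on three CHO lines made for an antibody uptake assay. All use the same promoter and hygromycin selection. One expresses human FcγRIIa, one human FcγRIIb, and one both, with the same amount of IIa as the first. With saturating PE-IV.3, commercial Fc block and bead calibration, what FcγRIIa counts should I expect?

Best answer: Two of your lines offer the antibody a protein very like its intended one, and you are using enough to fill every intended site. Under those conditions weaker binding can become substantial, because a preference is easiest to see when antibody is scarce.

On human blood cells, saturating IV.3 can bind FcγRIIb as well as IIa. I therefore suspect that your IIb line will show apparent IIa, and that the double line will read above the IIa line, suggesting a mismatch that isn't there. I can't give a size: reports from different labs conflict, and transfectants need their own test.

Your IIb line provides it. Stain all three with and without unlabeled anti-IIb clone 2B6, choosing the aglycosylated N297Q form so that its Fc binds the receptors poorly. Any IV.3 signal on the IIb line should drop to near background, with the IIa line unchanged. For the counts themselves, put 2B6 in every tube. Keep your Fc block if it leaves detection intact, work on ice with azide, and allow about 15 minutes with 10 µg/mL 2B6 before adding IV.3 directly.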